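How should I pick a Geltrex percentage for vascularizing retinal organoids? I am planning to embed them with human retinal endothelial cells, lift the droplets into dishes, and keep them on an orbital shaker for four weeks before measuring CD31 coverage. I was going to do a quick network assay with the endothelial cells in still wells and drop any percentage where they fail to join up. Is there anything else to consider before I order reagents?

Don't eliminate anything on that basis. With cerebral organoids, your rule throws out a gel that works: human brain endothelial cells hardly connect in 80% Geltrex until you embed them with an organoid, and then you get networks on its surface. The rule also pushes you toward gels that are hard to keep in one piece. At 60% you generally get more branches on cerebral organoids, but the droplets break easily as you lift and shake them, which a still well never reveals.

I wouldn't assume retina follows brain exactly, so spend about thirty organoids finding out. Put ten in 60% and ten in 80%, with matching endothelial cell numbers. Put the last ten in 80% without endothelial cells and give them the same medium, so you can tell what adding cells achieves. Use your real tools, gel lot and shaker speed, tally the broken droplets, and stain for CD31 after the four weeks.

Order enough Geltrex to work at 80%. If that gives you networks, stick with it unless the 60% droplets hold together and the vessels on them are better.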